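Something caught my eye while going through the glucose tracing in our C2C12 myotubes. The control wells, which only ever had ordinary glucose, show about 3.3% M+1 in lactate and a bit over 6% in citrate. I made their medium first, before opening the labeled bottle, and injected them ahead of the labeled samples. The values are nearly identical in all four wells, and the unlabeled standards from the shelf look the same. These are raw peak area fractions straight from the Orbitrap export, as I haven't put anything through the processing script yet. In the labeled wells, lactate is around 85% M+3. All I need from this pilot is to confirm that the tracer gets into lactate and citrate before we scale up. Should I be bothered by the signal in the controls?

No, that is natural carbon-13. About 1.1% of carbon is 13C, so you expect roughly 3.3% M+1 in lactate (three carbons) and a little over 6% in citrate (six). Your matching standards confirm it.

Before scaling up:

1. Run your script with natural abundance correction, entering tracer purity and instrument resolution if it asks. Control M+1 should fall to about zero.
2. Check citrate M+2 in the labeled wells, since that is the main product of uniformly labeled glucose entering through pyruvate dehydrogenase. Natural M+2 is only around 1% or less, so a clear rise over the controls is enough.

Lactate at 85% M+3 already shows excellent incorporation. If citrate is labeled too, go ahead, and keep a few unlabeled wells in each run to check the correction.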